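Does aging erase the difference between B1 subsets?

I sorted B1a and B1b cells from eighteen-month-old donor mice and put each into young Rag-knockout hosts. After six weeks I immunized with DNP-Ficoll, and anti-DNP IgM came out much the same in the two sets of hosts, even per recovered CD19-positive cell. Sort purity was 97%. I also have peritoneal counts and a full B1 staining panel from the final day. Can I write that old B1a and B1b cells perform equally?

Best answer: Not yet, because your B1a hosts may now contain both subsets. A 3% contaminant with a tenfold growth advantage becomes about a quarter of the graft, and B1a cells may also lose CD5. Your CD19 denominator lumps them all together.

Reopen the panel, split the B1 gate by CD5, and convert both frequencies among live cells into absolute numbers using each mouse's live count. Then see which number anti-DNP IgM rises with inside each set of hosts. Labs report mixed results and the evidence is slim, so check whether your aged cells actually drifted. If they did, matching titers don't establish matching ability.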